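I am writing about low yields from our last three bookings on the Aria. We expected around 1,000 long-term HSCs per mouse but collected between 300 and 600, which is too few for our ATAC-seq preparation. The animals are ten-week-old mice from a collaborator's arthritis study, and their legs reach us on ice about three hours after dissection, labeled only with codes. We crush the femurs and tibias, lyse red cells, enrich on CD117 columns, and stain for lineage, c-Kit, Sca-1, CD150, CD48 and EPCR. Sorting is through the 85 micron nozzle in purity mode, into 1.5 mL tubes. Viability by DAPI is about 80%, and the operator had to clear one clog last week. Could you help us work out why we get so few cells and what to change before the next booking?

My best bet is cumulative handling loss, since 80% viability and a clog suggest dying, clumping cells. Arthritis could also shift c-Kit, EPCR or CD48, so ask your collaborator whether the low yields track with treatment group, and check those markers in your existing files. Acute inflammation can lower EPCR on HSCs, though arthritis may differ, so if omitting that gate restores counts mainly in inflamed mice, sort all groups without it.

Before the next booking, process a healthy mouse with one leg fresh and the other held on ice for three hours. Count HSCs after crushing, in both column fractions and after sorting. A poor delayed leg implicates transport, while two good legs point to the study animals. If the starting count is already near 1,000, your expectation is too high, since enrichment and sorting can easily lose half.

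Have the legs shipped submerged in cold medium with 2% serum, and request hips and spines too. Crush gently, rinsing until the fragments are white. Skip lysis, since the column removes most red cells, and filter before both column and sort. If HSCs appear in the flow-through, switch to lineage depletion.

Use the 100 micron nozzle, slow down until sort efficiency exceeds 85%, and recheck drop delay after any clog. Collect into serum-coated tubes holding 300 µL of buffer, confirming that the stream hits liquid.

If yields stay low, pool within groups, which your collaborator can assign without unblinding you, or use a low-input ATAC protocol piloted on 500 cells.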